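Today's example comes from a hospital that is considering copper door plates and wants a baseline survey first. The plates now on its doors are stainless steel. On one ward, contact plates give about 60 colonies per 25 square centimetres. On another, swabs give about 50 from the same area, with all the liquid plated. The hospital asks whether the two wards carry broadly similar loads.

Anyone who heard "copper" and multiplied the swab count by a hundred would make the second ward look filthy for no reason. That size of gap arises on copper itself, probably because injured cells recover on gel but die during swabbing and elution. Now look at what was sampled. These doors carry stainless steel, where the methods nearly agree. So label each count with its method, allow for ordinary collection losses, and compare as usual. Fifty and sixty are broadly similar loads. Revisit the question once copper is installed.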